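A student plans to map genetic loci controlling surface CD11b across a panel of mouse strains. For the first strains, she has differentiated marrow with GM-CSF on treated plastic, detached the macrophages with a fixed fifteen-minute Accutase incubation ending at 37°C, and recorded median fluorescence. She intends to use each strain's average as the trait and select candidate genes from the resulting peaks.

Mapping these values straight away could mistake differences in harvest damage for inherited differences in CD11b abundance.

**1. Why does her fixed protocol fail to rule this out?**

Extended, warm Accutase treatment partly reduces CD11b staining, most likely through proteolysis. Equal exposure does not ensure that every strain loses an equal proportion, so the trait may mix expression with sensitivity to digestion.

**2. How should she collect the cells instead?**

She should rinse with calcium- and magnesium-free PBS and apply Accutase for ten minutes entirely at room temperature. Detached cells go into cold medium with 10% serum. The many that stay behind are gently scraped into cold PBS and added to the same tube. The essential choice is to scrape at that point without further warming or waiting.

**3. What should she establish before mapping?**

Since the evidence is sparse, she should test her antibody across strains against duplicate dishes given 15 minutes of EDTA on ice and then scraped. In equivalent live-cell gates, the Accutase-to-EDTA intensity ratio should be near one. A shortfall beyond replicate variation calls for briefer digestion or EDTA harvesting. She should also compare viability and subset proportions, which either harvest can affect.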